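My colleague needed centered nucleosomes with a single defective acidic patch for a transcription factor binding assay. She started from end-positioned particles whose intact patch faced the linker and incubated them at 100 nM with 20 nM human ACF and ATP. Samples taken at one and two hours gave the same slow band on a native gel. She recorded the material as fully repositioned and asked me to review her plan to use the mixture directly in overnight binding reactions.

Calling this material fully repositioned could assign the binding data to a position the octamer has already left. ISWI drives such particles toward the intact patch, through the center and onward to the far end. When enzyme is scarcer than substrate, that second stage may need a night or several days, so matching lanes at one and two hours settle nothing.

She should first follow a pilot from minutes through 4, 17, 48 and 90 hours. Beside it belongs an excess-enzyme reaction, say 250 nM ACF, sampled from 15 seconds. A band that rises and then falls there exposes the center as a waypoint. Symmetric wild-type particles and a full-duration tube without ATP provide the controls.

She should measure each lane's centered, end-positioned and free DNA shares, trusting a position only if, for example, 17 and 90 hours agree with each other and with excess enzyme. Any stall needs testing with fresh ATP or ACF, and cross-linking will locate the octamer.

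This schedule comes from qualitative experience with fly ACF. Human ACF may be faster, which her pilot will reveal.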